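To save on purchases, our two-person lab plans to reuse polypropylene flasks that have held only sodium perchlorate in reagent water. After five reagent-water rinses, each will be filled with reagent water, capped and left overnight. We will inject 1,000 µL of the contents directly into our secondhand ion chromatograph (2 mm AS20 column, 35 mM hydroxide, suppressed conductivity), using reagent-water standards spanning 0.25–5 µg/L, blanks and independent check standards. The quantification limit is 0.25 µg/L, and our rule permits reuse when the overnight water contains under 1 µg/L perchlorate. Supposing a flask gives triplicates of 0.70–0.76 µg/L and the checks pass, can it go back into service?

We have 0.70–0.76 µg/L against a limit of 1, so let's ask what could make a failing flask read that low. The result is nearly three times our quantification limit and sits inside the calibration range. The highest replicate is 0.24 below the limit, four times the whole spread. For the true value to reach 1, we would need to be reading about 27% low, and passing independent check standards argue against a bias that large. They also answer the worry about a secondhand instrument.

A 1,000 µL injection is big for a 2 mm column, so could we be losing the peak? In a salty sample, competing anions could broaden it and reduce recovery. Here, though, the flasks have held only sodium perchlorate in reagent water, and our samples and standards share essentially the same matrix. Perchlorate is strongly retained and focuses at the head of the column from water, so the volume is reasonable and matrix spikes would tell us little.

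Conductivity doesn't prove identity, and something leaching from the plastic could conceivably coelute. But that would add signal, making the flask look dirtier than it is. Injector carryover would push us the same way, and our blanks cover it. Neither gives us a false pass.

Could perchlorate be hiding on the walls, or disappearing overnight? It is very soluble, has little affinity for polypropylene, and is stable in water at room temperature. After five rinses and an overnight soak, we have no good reason to expect a hidden reservoir, and that soak is exactly what our rule specifies. We are seeing a measurable trace, but the rule asks only that it be under 1 µg/L.

The risk that this flask actually exceeds our limit is very small, and we can put it back into service as planned.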